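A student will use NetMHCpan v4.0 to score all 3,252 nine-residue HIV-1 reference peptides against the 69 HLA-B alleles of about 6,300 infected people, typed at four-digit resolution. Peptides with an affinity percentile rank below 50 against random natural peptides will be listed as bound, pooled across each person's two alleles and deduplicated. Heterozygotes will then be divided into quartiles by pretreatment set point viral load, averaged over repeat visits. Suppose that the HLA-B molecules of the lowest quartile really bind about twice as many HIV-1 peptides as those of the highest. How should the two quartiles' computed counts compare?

A percentile rank says where a peptide's predicted affinity falls among random natural peptides for the same allele. A rank below 50 therefore means only that it scores in the better half. Real binders make up roughly the top one or two percent, which is why the usual cutoffs are 2 for weak binders and 0.5 for strong ones.

A modest change of cutoff would probably preserve a trend, but 50 changes what is being counted. Every allele will pass roughly half of the 3,252 peptides, or about 1,600, nearly all of them non-binders. Pooling two alleles gives about 1,600 if their rankings are nearly identical and about 2,400 if they are independent. A real difference of, say, 120 binders against 60 is swamped, and most of the extra 60 could already be on both groups' lists.

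The two quartiles should therefore have similar counts, roughly 2,000 to 2,400 per person, with a ratio near 1 despite the true twofold difference. Any small gap would mainly reflect how differently each person's two alleles rank non-binders. It could be statistically significant in so large a cohort without measuring binding breadth.

The student should rerun the analysis at a rank below 2 and check it at 0.5. Because ranks tend to equalise repertoire sizes across alleles, an absolute cutoff such as 500 nM should also be compared.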